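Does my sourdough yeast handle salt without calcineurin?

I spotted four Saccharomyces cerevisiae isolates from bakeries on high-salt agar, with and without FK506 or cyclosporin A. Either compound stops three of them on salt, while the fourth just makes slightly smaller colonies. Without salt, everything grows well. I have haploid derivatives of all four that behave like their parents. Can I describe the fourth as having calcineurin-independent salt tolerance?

Colony size on those plates reflects both how much a cell needs calcineurin and how much of the enzyme the drug shuts down. Each compound must enter, avoid export, and bind its partner, FKBP12 for FK506 or cyclophilin A for cyclosporin A. Both can fall short in one isolate while working in its relatives. Your fourth yeast probably needs calcineurin more than it appears to.

Make two independent knockouts per background, removing CNB1 or both catalytic genes, and ideally restore the gene at its own locus. Spot fivefold dilutions with and without salt and drugs. Compare each untreated knockout with its untreated parent: n lost spots means roughly a 5^n-fold reduction, after allowing for defects without salt. A knockout that grows worse than its drugged parent suggests incomplete inhibition.

If that knockout still beats the others on agar, run triplicate shaken cultures with and without salt, because its advantage may vanish in broth. The evidence for these gaps is thin and comes from another fungus, so let your knockouts decide the wording.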